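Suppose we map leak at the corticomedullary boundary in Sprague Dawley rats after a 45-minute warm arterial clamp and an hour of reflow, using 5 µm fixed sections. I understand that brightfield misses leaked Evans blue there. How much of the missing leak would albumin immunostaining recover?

Albumin carries dye into the tissue, and the organ turns dark blue. A tubule scores blue only if its dye remains visible on the slide. It does not, so the count approaches zero despite widespread leak.

An antibody detects albumin itself, removing the need for visible dye, so expect stained tubules across the boundary. Equating these with the missed dye assumes that their albumin arrived after injection, which staining cannot establish. No recovery percentage follows, and superiority on matched sections has not been shown. Immunostaining is nevertheless workable, so map with it, reserving dye for gross leak and blood entry.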